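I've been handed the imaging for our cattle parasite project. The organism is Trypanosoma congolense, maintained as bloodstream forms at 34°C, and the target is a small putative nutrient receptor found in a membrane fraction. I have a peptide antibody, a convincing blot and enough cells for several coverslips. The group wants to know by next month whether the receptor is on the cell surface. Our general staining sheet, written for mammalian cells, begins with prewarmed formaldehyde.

What does my antibody have to get past? These cells carry variant surface glycoprotein (VSG), and a small receptor could be tucked below it. In bloodstream T. brucei, fixing at 37°C can hide such proteins completely, presumably because mobile VSG is cross-linked into a continuous cover. Cold fixation is thought to leave openings. I can't count on Triton as a fallback, since the cover would survive lipid extraction. Nor can I assume that 34°C or the bench is safe, as intermediate temperatures may cost signal too.

So I'll set the sheet aside. My priority is the order of events: cool, wash, and only then fix. Pouring cold fixative onto warm cells would not achieve that.

I'll precool the centrifuge to 4°C and ice both the 6% paraformaldehyde and the buffer, which is PBS with 10 mM glucose and 40 mM sucrose at pH 7.5. Glucose stays in because energy-depleted cells may drop their VSG. Freshly harvested cells go straight into five volumes of cold buffer. I'll spin them, wash out the serum, and resuspend them gently, all cold. Matching that volume with fixative gives 3%, and they get ten minutes at 0°C. After two more cold washes they go onto poly-lysine. The hour's block in 5% BSA and 0.1 M methylamine, and then the antibodies, can be at room temperature.

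I'm borrowing from sparse, qualitative evidence in another species, so I need my own check. I'll also fix cells warm, and stain both batches with and without 0.1% Triton, leaving the camera settings alone. Four positives would suggest an exposed epitope, and detergent dependence an internal one. Cold dependence without any need for detergent would suggest an external epitope under the coat.

Good VSG and tubulin staining won't rule out masking, so I'll ask for T. brucei and anti-ISG-70 to test my handling. Before telling the group that the receptor is on the surface, I want confirmation from a membrane-impermeant label.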